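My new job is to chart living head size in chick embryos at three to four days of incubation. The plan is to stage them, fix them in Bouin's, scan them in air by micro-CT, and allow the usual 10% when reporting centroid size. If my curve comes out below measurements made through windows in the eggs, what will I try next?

Only one of those two measurements passes through a chemical bath. Watery tissue can contract during processing, and if every specimen contracts alike, more specimens won't help. Muscle prepared in certain resins behaves this way: its filaments stay regularly arranged but sit much closer together. My heads could similarly look sound while being small, and I might blame the incubator for slow growth.

In day 10.5 mouse heads, Bouin's can cut linear size by 26–27%, which calls for dividing by about 0.735. My 10% would be nowhere near enough. For chicks this is only a suspicion, and even the mouse result varies by lab.

So I would split the next batch between Bouin's and overnight 4% formaldehyde with 5% glutaraldehyde, since such mixtures cost mice just 2–8%. I would photograph each embryo submerged in one pose when fresh, fixed and scanned, and use the processed-to-fresh size ratio as my divisor. I would also overlay the landmarks, because retained size won't tell me whether shape survived the time in air.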